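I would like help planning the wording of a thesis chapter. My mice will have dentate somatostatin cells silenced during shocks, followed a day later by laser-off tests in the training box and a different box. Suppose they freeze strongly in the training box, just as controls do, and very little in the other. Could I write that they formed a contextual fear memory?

Yes. The difficulty arises when laser-off freezing is low, because mice shocked during this silencing carry a fear association that emerges when it is repeated. Labs report differing results, so you would then check your mice with off-on-off light tests in the training box and a novel one.

In the outcome you describe, the mice already freeze normally, and specifically where they were shocked. That directly demonstrates a memory. Compare groups and boxes as usual, and write that contextual fear memory formed under your silencing protocol.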